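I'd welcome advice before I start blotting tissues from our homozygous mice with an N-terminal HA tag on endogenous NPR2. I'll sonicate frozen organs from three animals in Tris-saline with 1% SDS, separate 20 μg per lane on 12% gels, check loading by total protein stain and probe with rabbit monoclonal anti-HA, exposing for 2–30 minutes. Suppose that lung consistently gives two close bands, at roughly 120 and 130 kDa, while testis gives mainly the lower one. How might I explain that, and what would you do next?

I read this blot as showing antibody binding at a given mobility, so I ask what else could put bands there. An untagged protein recognised by anti-HA could appear in all three animals, particularly at 30 minutes, and total protein staining would not expose it. It would need to be about as strong as the receptor and run just where the receptor is expected. That is possible for one band but less likely for both. Wild-type lung and testis would settle it, since background would persist without the tag.

The receptor itself readily explains a doublet. NPR2 has a polypeptide of roughly 115 kDa and several N-linked glycans, whose maturation slows its migration. Could clipping produce the lower band instead? It would have to remove about 10 kDa while sparing the N-terminal tag, consistently and mainly in testis, despite freezing and SDS. I think that less likely, though a C-terminal splice variant would look similar.

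My leading explanation is therefore differential glycosylation, with mature, complex-glycosylated receptor at 130 kDa and a less processed form at 120 kDa predominating in testis. I would rerun the samples beside wild-type tissues at matched exposures on a 6–8% gel, with and without PNGase F and Endo H, diluting the SDS and adding nonionic detergent for PNGase F. Collapse to one band with PNGase F would confirm glycoforms, and selective Endo H sensitivity of the lower band would indicate immature glycans. I would measure CNP-stimulated cyclase activity before calling the testis receptor inactive.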